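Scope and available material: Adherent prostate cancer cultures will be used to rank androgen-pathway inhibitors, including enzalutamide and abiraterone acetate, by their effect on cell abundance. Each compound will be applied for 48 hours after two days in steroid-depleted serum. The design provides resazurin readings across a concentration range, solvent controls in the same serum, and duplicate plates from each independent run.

Planned analysis: Rankings will rest on DNA measured in the duplicate plates. Ranking by resazurin could label an inhibitor a stimulant, since these two drugs can boost its signal dose-dependently without extra cells, even when drug-only blanks are clean.

After background subtraction, each readout will be divided by its solvent control. The fluorescence fraction over the DNA fraction gives R, and 100 × (R − 1) gives the percentage by which the dye overstates cell abundance. This behaviour is documented in very few lines, so R will be determined for every compound, dose and line.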